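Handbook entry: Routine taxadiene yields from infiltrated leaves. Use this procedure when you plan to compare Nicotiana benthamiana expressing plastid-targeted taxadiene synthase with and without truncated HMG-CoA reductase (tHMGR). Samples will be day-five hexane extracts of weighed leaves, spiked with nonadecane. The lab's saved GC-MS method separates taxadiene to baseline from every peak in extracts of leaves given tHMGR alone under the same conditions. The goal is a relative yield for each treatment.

1. Run the saved method unchanged. tHMGR raises a host compound that inflates taxadiene readings when the two peaks merge, but this method already separates them, so no further control is needed.
2. Integrate the taxadiene peak as usual, since its area represents the product.
3. Divide by the nonadecane area and the leaf mass, keeping the spike equal across samples. This corrects for injection differences and sample size.
4. Average across plants, which are the independent replicates, and report the ratio of the tHMGR mean to the synthase-only mean.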